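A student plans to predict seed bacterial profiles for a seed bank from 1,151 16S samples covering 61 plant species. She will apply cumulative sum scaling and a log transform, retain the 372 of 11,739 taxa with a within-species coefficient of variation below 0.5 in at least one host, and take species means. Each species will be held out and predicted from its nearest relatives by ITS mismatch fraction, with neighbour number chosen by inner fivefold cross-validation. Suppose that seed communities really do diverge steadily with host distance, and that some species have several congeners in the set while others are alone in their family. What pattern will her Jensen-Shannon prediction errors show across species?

Each error compares a held-out species' mean profile with one built from its neighbours, so I would ask what separates those profiles besides host distance, and whether the processing could erase the distance signal.

One possibility is that filtering and averaging make all the profiles so alike that any neighbour predicts well. That would require the 372 taxa to be mostly generalists at similar abundance everywhere. But her filter asks only for consistency in at least one host, so a taxon that is steady in one genus and absent elsewhere survives. Averaging removes noise within species while preserving differences between them. The log transform does compress abundance differences, which may shrink the errors overall, but it is unlikely to erase their ordering. Comparing against a prediction from the mean of all other species would show how much relatedness adds.

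Sampling effort and provenance will not necessarily cancel either. A thinly sampled species has a noisier mean, and congeners processed together could share technical or site effects. To reverse the pattern, these would have to be large and fall mainly against the species with close relatives. Nothing you describe suggests that, and with about 19 samples per species on average, I would expect scatter around the trend. Shared provenance would, if anything, exaggerate it.

Given the steady divergence you stipulate, her Jensen-Shannon errors should be lowest for species with several close congeners and highest for those alone in their family, generally rising with ITS distance to the neighbours used. The method always returns neighbours, however remote, and tuning their number cannot supply a missing relative. Isolated species may therefore do little better than the overall mean, or even worse, and their ranking will be loose because ITS mismatch saturates between families. She should plot error against nearest-relative distance to show the seed bank where predictions are dependable.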